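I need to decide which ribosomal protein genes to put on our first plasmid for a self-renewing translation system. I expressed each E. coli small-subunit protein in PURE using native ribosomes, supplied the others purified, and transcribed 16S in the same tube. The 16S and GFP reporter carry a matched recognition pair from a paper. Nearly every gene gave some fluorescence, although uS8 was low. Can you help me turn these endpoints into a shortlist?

First measure how much GFP your native ribosomes make from that reporter. Orthogonal Shine–Dalgarno (SD) sequences behave inconsistently across labs, leaking anywhere from undetectably to about 10% of normal expression. Subunits built from unmodified parts are less active than native ones, so your endpoints could put failed genes on the shortlist.

1. Cross your reporter and a normal-SD version with native and engineered subunits in separate reactions. Subtract blanks without 16S.

2. Compute leak = native output on the candidate / native output on the normal reporter. Compute discrimination = engineered output on the candidate / native output on the candidate. Favor low leak and high discrimination over brightness.

3. Should your pair leak, consider replacing the standard strong SD and the native anti-SD with their complements, keeping them antiparallel and the start-codon spacing unchanged. The reporter then resembles the native anti-SD and should pair poorly with it. Background leak, roughly 2%, is achievable, but that estimate rests on limited evidence and some pyrimidine-rich sites translate well, so repeat steps 1 and 2.

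4. Retain normal SDs on the protein genes. It does not matter if new subunits read those as well. You only need native ribosomes to stay off the reporter.

5. Rerun the panel with 0.03 µM native 30S, 0.3 µM 50S and 0.5 µM of each supplied protein. Use templates at 20 nM for 16S, 2 nM for GFP and 4 nM for the tested gene. Include purified bS1, on which the complemented pair depends strongly.

6. Give uS7, uS8 and uS15 two hours of expression before starting rRNA transcription. They bind early, and late arrival could explain your low uS8 reading.

7. Follow fluorescence for four hours at 37 °C, alongside reactions missing either the 16S template or the protein template.

Shortlist genes that raise output above their no-gene control while the no-16S control stays at background. Treat the others as unresolved, since some proteins are dispensable and an extra template competes for resources.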